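What can happen between two observations? In living cells, the RNA-binding protein PP7 stays on its target for only seconds at a time, for unknown reasons. A microscope taking a picture every fifteen seconds misses most of these visits altogether.

Anaplasma bacteria are counted by the pockets they form within cultured cells. Those pockets start discharging within a day, so a count made the following day overlooks infections that really occurred and understates the total.

The mechanisms differ, but both events can finish before anyone looks.

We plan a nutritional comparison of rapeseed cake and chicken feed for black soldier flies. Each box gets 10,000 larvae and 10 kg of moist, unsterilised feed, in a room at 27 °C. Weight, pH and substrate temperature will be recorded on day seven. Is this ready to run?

The week is one long gap between pictures, in which a passing change would leave no record. Here that change is self-heating, whose effect on growth we could mistake for nutrition: severe heat may penalise a feed, and mild heat flatter it. Diets can differ by over 20 °C midway yet finish level, so amend the plan.

1. Probe every box's core at least daily from setup.
2. Weigh a larval sample daily, and plot growth alongside temperature.
3. Compare the height, timing and duration of the peaks.
4. If histories differ, attribute performance jointly to the feed and the conditions it created.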